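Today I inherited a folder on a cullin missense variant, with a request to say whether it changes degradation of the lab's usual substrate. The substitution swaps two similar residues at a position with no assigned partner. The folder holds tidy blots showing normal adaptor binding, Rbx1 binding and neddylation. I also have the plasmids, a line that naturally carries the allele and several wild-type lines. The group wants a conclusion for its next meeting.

I am tempted to write "neutral", but the substrate appears on none of these blots. The scaffold can influence how well the adaptor holds its target, even through a mild change at an unremarkable position. I could be reporting full activity for a ligase that does nothing detectable.

I will start with function, comparing vector, wild type and variant at matched cullin and adaptor expression. With S as normalized substrate abundance, my score is (S_vector − S_variant)/(S_vector − S_wild-type). Wild-type behavior scores one, and no effect scores zero. I need to titrate to a nonsaturating dose where wild type clearly lowers S. If wild type does not control this substrate, the approach will not work.

The biggest gap is recruitment. I will pull down the adaptor under all three conditions and divide recovered substrate by recovered adaptor. A brief proteasome inhibition comes first, because a failing ligase leaves extra substrate that could make poor binding look respectable.

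Now the inherited blots become useful. Normal assembly with low recruitment would suggest an intact ligase that misses its target. If both are normal and degradation still fails, I will turn to ubiquitin transfer.

My other essential test is whether the carrier line has any ligase activity to lose. Beside the wild-type lines, I will deplete cullin and adaptor separately and inhibit the degron's priming kinase, if there is one. Should verified treatments raise substrate only in the controls, the carrier's pathway is probably already inactive. I would then check its adaptor and degron for mutations as well.

Finally, I will measure half-life, ubiquitination and mRNA, using a degron-mutant substrate as the negative control. Restoring wild-type cullin or correcting the allele would help tie any defect to this residue.

The basis for my concern is slim and qualitative, with no structural explanation, so I should not presume a defect. Weak recruitment might explain only part of one, and my conclusion will cover this substrate alone.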